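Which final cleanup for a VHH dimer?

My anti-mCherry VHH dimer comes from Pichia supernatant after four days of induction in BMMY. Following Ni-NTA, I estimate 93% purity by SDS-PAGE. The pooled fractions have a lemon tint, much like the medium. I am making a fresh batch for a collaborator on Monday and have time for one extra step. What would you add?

Best answer: Most people would try 1 M salt or Triton X-100, but neither shifts that tint. It is probably yeast pigment attached to your VHH, which the gel estimate misses. With the protein still bound, run through 20 column volumes of buffer containing 1% LDAO (lauryldimethylamine N-oxide), then 30 of detergent-free buffer, and elute normally. The color should go with little protein loss. Few nanobodies have been treated this way, so check yield and binding against an untreated aliquot, and confirm that absorbance across 350–500 nm has disappeared.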